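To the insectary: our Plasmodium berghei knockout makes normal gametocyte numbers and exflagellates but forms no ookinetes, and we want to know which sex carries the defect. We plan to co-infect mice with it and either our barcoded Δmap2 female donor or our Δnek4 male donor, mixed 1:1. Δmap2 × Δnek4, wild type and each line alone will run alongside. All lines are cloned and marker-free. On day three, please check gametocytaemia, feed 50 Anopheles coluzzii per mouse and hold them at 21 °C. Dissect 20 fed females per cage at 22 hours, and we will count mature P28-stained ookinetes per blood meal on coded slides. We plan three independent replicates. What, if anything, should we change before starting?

The knockout makes gametocytes and exflagellates, which does not clear its males, since released gametes can still fail to attach or fuse. Crossing is therefore needed. The Δmap2 line has defective males and usable females, while Δnek4 has defective females and usable males, so the donors are labelled correctly. Rescue by Δmap2 would indicate a female defect, and rescue by Δnek4 a male defect.

A mixed infection contains fewer compatible partners than a wild-type infection, so even full complementation should yield fewer ookinetes. That could be mistaken for partial rescue, but the Δmap2 × Δnek4 cross carries a similar handicap and supplies the appropriate benchmark. It also shows that both donors work, which makes failure of both test crosses interpretable as a likely defect in both sexes.

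Unequal growth could shift the mixtures from 1:1. However, three days allows limited drift, the single-line infections will expose a poor grower, and the question is whether ookinetes appear against a background near zero. A moderate imbalance would change the yield without reversing the answer. Leakiness is covered by feeding each line alone, and the barcodes should have no bearing on fertility.

P28 also appears on activated females and zygotes, but counting only mature forms deals with that. Holding at 21 °C suits P. berghei, and at 22 hours ookinetes should be plentiful in the blood meal, even if some have begun invading the gut. Progeny genotyping is unnecessary because neither parent in a test cross should make ookinetes alone. Variation among mice and feeds is addressed by three independent replicates, and coded slides protect the scoring.

I would start as planned, with no changes, and read each test cross against the donor cross and the single-line controls from the same replicate. I am quite confident that this will identify the affected sex if only one is affected, because the plausible ways of getting a misleading result already have controls.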